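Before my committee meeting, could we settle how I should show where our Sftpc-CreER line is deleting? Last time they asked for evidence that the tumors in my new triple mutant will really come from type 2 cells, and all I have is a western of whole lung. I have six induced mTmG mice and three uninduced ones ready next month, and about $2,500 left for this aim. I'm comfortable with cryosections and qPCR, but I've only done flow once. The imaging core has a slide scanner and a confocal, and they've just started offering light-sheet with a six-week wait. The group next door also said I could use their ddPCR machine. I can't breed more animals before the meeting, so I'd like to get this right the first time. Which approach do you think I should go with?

Go with cryosections and confocal, staining for proSP-C alongside native GFP and tomato. Inflate with 4% PFA, and count about 500 GFP-positive cells per mouse across several lobes. Report the fraction that are proSP-C-positive for specificity, and the fraction of proSP-C-positive cells labeled for efficiency. Your three uninduced mice measure leak.

Slide-scan whole sections for rare stray cells, since those could also seed tumors, and identify them with SCGB1A1, RAGE and ERG. Look closely at bronchioalveolar junctions, and survey a few other organs.

That should fit your budget. Skip light-sheet and flow, and save ddPCR for checking deletion of your actual floxed alleles. Tell the committee this establishes where Cre acts, while confirming tumor origin will take early lesions in the triple mutant.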